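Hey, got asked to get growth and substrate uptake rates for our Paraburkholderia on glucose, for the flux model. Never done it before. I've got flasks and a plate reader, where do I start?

Use flasks for growth and the plate reader for glucose and gluconate assays.

- Preculture in well buffered minimal medium with 2 to 3 g/L glucose as the only carbon source.
- Start three 250 mL flasks with 30 mL each at OD 0.05, at 30 °C and 200 rpm.
- Take six to eight samples during exponential growth. Read OD and freeze filtered supernatant for enzymatic glucose and gluconate kits.
- Dry and weigh washed cells from extra flasks to convert OD to dry weight.

Your strain may oxidise glucose to gluconate, even without an annotated glucose dehydrogenase, leaving carbon in the medium and inflating apparent uptake. Check for 2-ketogluconate too, ideally by HPLC.

Growth rate is the slope of ln(OD) against hours. Plot glucose plus both acids (mmol/L) against biomass (g/L) and multiply the slope's magnitude by growth rate to get net uptake in mmol/g/h. If the acids stay negligible throughout growth, glucose alone will do.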